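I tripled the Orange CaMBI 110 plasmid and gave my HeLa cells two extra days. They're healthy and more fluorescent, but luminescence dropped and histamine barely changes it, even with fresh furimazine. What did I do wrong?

You most likely overshot on expression. Overexpressed Orange CaMBI 110 forms puncta, and those cells still fluoresce but give little luminescence and don't respond to histamine. The cause is uncertain, but its two dimeric CyOFP1 domains may link sensor molecules together. Aggregation would explain all three changes, though it needs a quick check.

Look at the cells at 40x or 60x without saturating the image. Working sensor should fill the cytoplasm evenly, so bright clumps or puncta suggest aggregation or lysosomal accumulation. If you see those, I'd transfect again with less DNA and read earlier.

The next possibility is that abundant luciferase exhausts the furimazine before you read. Start recording before adding it. An early peak that collapses and returns with another dose indicates depletion, which you can fix with fewer cells, more volume or less DNA. Excess sensor can also buffer calcium, and overgrown HeLa cells may respond less to histamine, but neither explains the lower light output as well.

To separate a sensor problem from a signalling problem, give one well 100 µM histamine, followed by about 5 µM ionomycin in buffer containing 2 mM calcium. A strong response to ionomycin alone means the sensor works, so try fresh histamine and less confluent cells. Little response to either, with substrate still available, points to inactive sensor.

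Next time, compare your original plasmid amount with a third of it and the tripled dose, keeping total DNA constant with empty vector. Read at 24 and 48 hours, aiming for 70 to 80% confluence, and choose the condition with few punctate cells and the largest fractional histamine response at a usable baseline. Fluorescence brightness is a poor guide here.

If you were trying to get more light, use white plates, phenol red free buffer and longer integration or camera binning. If transient expression stays too uneven, a weaker promoter or a stable line sorted for modest fluorescence is a good fallback. You could also try BRIC, a bioluminescent calcium sensor that is less prone to puncta and uses diphenylterazine as its substrate.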